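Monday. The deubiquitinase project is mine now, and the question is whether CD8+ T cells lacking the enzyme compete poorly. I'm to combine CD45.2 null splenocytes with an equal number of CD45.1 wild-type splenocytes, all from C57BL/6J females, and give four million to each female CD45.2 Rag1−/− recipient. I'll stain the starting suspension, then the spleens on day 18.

I'd see a deficit even if the enzyme did nothing. In exactly this transfer, wild-type CD45.1 CD8+ cells finish severalfold ahead of wild-type CD45.2 cells, for unknown reasons. CD4+ T and B cells stay level, so they can't warn me.

I need parallel recipients getting CD45.2 wild-type littermate cells against the same competitors. For each mouse I'll take log2 of the CD8+ CD45.2/CD45.1 ratio at harvest over that at input. Only a drop beyond the wild-type group's points to the enzyme. I'm booking five more females.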